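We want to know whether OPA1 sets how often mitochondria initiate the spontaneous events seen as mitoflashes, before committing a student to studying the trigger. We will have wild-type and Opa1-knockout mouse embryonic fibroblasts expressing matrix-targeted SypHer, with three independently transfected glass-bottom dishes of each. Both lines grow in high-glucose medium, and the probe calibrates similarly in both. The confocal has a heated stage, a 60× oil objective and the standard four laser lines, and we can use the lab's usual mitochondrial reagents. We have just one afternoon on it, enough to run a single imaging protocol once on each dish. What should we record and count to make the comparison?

SypHer reports matrix pH, so the natural protocol is to film both lines and count alkaline flashes. Similar calibration suggests the probe will respond equally, and ratio imaging should handle differences in expression. But the question is how often events start, and a flash is a downstream consequence: the membrane potential drops, the respiratory chain pumps protons faster, and the matrix becomes more alkaline.

If I counted far fewer flashes in the knockout and the student later found the trigger untouched, the likeliest explanation would be that events still began but no longer produced a visible pH rise. That seems a serious possibility here. Losing OPA1 disrupts cristae and compromises respiration, and high glucose lets cells survive on glycolysis, maintaining mitochondrial potential by running ATP synthase backwards. Such mitochondria could depolarize without mounting much pumping response, though results differ between labs on whether a knockout can lose its flashes while depolarizations continue. Calibration tests the probe and would not reveal this.

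I therefore need to see the depolarization itself. TMRM at a low, non-quenching concentration should show it as an abrupt loss of fluorescence followed by recovery, and its red emission can be recorded alongside SypHer. A lower resting potential could dim the knockout, but fractional drops should remain countable in mitochondria that load.

Fragmentation also matters, because one event can spread across a connected wild-type network while involving only a tiny knockout fragment. I would count each synchronous drop once and normalize to polarized mitochondrial area and time. Fragments drifting out of focus should not fool me, since they would vanish from both channels.

I would record TMRM and SypHer together at 37 degrees, about one frame per second, for equal periods in all six dishes. The comparison would be transient depolarization rate, summarized per dish, with each event scored for an accompanying flash. My two precautions would be minimal laser power, since illumination can provoke events, and FCCP to end each dish's run, confirming a detectable drop in both lines. I am confident this measures initiation better than flashes alone, though three dishes each will resolve only a large difference.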